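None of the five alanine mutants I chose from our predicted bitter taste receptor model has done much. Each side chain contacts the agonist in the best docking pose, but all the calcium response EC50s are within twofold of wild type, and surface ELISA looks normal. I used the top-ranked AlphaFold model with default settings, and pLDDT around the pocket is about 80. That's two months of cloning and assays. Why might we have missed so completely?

Most likely the docking pose is wrong. A pLDDT of 80 supports the backbone, but doesn't establish side-chain positions or an agonist-binding conformation, and docking scores rank poses poorly. Alternatively, the contacts are real but individually weak, as is plausible in these permissive pockets.

Before cloning again, compare maximal responses and retest with less receptor DNA, because calcium signal saturation can hide lost efficacy. Include a known loss-of-function mutant if available.

Then dock into an ensemble that includes models based on active TAS2R cryo-EM structures, favoring poses that explain analog activity and your five negatives. Consider the intracellular site too, which some TAS2R14 agonists occupy.

Choose three or four mutations that distinguish those poses, including bulky substitutions to block the pocket. Position 3.32, often tryptophan, is a good candidate if untested.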